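Anyone who has confirmed that a cultured epithelium is sealed would assume that its few reporter-positive cells belong to the sheet. They may actually be unpolarised cells sitting on top, which barrier tests miss and flattened images merge with the layer below. A reassuring control can thus leave neighbours counted as members.

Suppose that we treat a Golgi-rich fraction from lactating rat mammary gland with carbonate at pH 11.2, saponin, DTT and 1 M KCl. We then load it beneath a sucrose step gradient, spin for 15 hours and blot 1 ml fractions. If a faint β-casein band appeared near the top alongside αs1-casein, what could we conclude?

Flotation offers the same limited comfort as the barrier test, because it does not exclude passengers. Ours come from within, as carbonate leaves some luminal protein that can rise with the membranes. Calling both caseins membrane-associated would overstate the result. Report them as remaining after carbonate, possibly through incomplete extraction. A blot offers no side view to distinguish the passengers, so remove them by dissociating the casein micelles.

1. Incubate a fresh aliquot for 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin.
2. Pellet at 110,000 g for one hour, keep the supernatant, and wash the membranes.
3. Float from 60% sucrose under 40% and 10% layers.
4. Confirm release of soluble protein disulfide isomerase. Expect β-casein to vanish from the gradient while membrane-associated αs1-casein persists.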